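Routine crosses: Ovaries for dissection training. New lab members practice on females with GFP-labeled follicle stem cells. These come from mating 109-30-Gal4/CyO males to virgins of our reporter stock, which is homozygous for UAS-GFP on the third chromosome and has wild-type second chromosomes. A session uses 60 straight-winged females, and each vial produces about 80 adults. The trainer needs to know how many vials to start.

Most people would use the Mendelian expectation of half straight wings, and that is right here.

1. Check what the driver will be paired with. Because 109-30-Gal4 is inserted in *sickie*, it gives essentially no adults over the lethal allele sick^NP0608. This reporter stock supplies a wild-type second chromosome, so ordinary ratios apply.
2. Expect about 20 usable females per vial, since half the adults inherit the driver and half of those are female.
3. Start three vials plus one spare, because yields vary, and collect the straight-winged daughters as usual.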